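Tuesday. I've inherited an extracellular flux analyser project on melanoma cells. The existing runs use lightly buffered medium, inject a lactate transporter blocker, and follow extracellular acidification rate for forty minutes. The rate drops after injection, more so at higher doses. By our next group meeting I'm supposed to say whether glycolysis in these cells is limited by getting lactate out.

I should compare 16-hour output, verified by lactate assay, with measured permeability, tracking intracellular pH throughout. Forty minutes may catch only the dip before accumulating lactate restores efflux, and slight cellular acidification slows glycolysis anyway. On sister cultures, I'll wash out a lactate load, multiply the initial alkalinisation rate by buffering capacity, and divide by [H⁺]in[lactate]in. Flux falling proportionally with that permeability at stable pH would support limitation. Reports conflict, so I must check: pancreatic lines can compensate, breast and osteosarcoma output can remain low, and lactate suppresses mouse T-cell glycolysis.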